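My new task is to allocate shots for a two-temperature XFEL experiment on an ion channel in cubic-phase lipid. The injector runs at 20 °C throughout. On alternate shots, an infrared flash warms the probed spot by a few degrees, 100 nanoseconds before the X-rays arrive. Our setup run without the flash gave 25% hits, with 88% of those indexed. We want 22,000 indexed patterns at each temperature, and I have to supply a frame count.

The temperature changes only after the lipid has left the nozzle. I would worry about unequal yields if one dataset were extruded colder, because stiffened cubic phase can broaden and form lumps under the pulses, adding hits and overlaps. Our alternating shots share one stream, extruded at one temperature, so both should cross the same thickness.

I'll use the standard calculation. Multiplying 0.25 by 0.88 gives 0.22 indexed patterns per frame. That means 100,000 frames for each condition, or 200,000 altogether, plus our normal allowance for interruptions.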